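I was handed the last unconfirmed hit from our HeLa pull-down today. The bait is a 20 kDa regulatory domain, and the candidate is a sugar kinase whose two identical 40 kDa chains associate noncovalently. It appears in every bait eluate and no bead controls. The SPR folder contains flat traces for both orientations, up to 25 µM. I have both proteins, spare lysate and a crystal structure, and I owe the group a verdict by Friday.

Both runs presented assembled kinase, whereas lysate may also have offered loose chains. If the bait recognizes the patch where the chains meet, reversing the assay would never uncover it. I need a surface of single subunits.

First, if time allows, I will fractionate untreated lysate by size exclusion and find the kinase by mass spectrometry. Elution near 40 kDa would suggest that free chains were available.

Second, I will amine-couple kinase at low density with light activation, favoring one tether per dimer, and write down the level. I will repeat the 0.05–25 µM bait series and the reverse orientation without acidic regeneration.

Third, if both remain negative, I will give the kinase surface 30–60 seconds of 10 mM glycine and restore running buffer, stepping from pH 3 toward pH 2 to find the mildest treatment that works.

Fourth comes the check that everything depends on: the immobilized response must level off at half. A smaller drop could mean surviving dimers, multiple tethers or separation during coupling.

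Fifth, I will repeat the bait series. Assuming one site per chain, Rmax = remaining response × 20/40, so 300 RU of remaining kinase would allow 150 RU of binding.

Sixth, I must exclude stickiness. Unrelated analytes should not bind the pulsed kinase, and bait should not bind an unrelated pulsed protein. For an acid-free check, I will flow kinase peptides of 15–20 residues, from inside and outside the interface, over immobilized bait at 20 µM, then titrate any binder.

Specific, concentration-dependent binding to either form keeps the hit, and I will record which form. Negatives in both intact orientations and on verified monomer end it. Unverified dissociation or irreversible unfolding leaves the question open. There is too little evidence to say how often hits are rescued this way, and a positive would prove neither native folding nor a role in cells.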